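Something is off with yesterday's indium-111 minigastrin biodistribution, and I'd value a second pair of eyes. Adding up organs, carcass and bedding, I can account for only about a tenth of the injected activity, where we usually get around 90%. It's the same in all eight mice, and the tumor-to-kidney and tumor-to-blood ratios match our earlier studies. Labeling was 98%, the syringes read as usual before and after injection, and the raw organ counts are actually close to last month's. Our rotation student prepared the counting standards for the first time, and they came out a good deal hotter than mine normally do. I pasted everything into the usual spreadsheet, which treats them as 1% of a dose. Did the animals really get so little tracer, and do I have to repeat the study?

Your mice almost certainly got the full dose, and you shouldn't need to repeat the study. Normal syringe readings and raw organ counts show that the tracer went in. Overly hot standards lower every %ID by the same factor while leaving the ratios intact, exactly as you see. My bet is that these contain about 10% of a dose rather than 1%.

The likeliest slip is a missed tenfold dilution, followed by pipetting too much, such as 100 µL instead of 10 µL, or starting from the labeling stock instead of the diluted injectate. Ask the student to walk you through the actual volumes, and compare the liquid levels with your usual tubes. Dividing their counts per MBq injected by last month's, both decay corrected, should give about nine or ten.

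To confirm it, make fresh standards from leftover injectate, which is still usable given indium-111's 2.8-day half-life. Dilute one injection volume to 10 mL in buffer containing about 0.1% BSA to limit sticking, and take three 100 µL aliquots. Count them at your usual volume and energy window alongside the student's standards and a few organs, correcting everything to the same time.

Then recalculate using the new standards. That is safer than multiplying by ten, because the hot tubes may have lost counts to dead time. Recovery should return to around 90%, but don't scale the data to force it there, or you lose your independent check.

If no injectate remains, assay some indium-111 in the dose calibrator, dilute it into the gamma counter's linear range, and use the counts per MBq to convert your net syringe readings into injected counts. Last month's calibration will also serve if the settings and counter QC are unchanged.

Keep all the tubes until this is settled, and record the correction. For next time, add a spreadsheet cell that flags standards more than 10% from the counts predicted by the syringe readings.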